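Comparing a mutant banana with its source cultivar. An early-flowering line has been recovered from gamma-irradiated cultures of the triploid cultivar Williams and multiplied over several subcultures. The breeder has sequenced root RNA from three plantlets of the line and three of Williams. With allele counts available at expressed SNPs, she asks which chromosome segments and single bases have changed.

The natural first move is to accept only changes common to all three plantlets. That suits point markers, but subculturing can distribute cell lineages unevenly, and a deletion carried by most plantlets is discarded whenever one sampled plantlet lacks it.

For large events, compare each plantlet individually with sites heterozygous in every Williams sample. Let consecutive genes showing allele loss supply the corroboration, and use comparisons among the Williams samples as background. Retain both shared and sample-specific regions. Accept partial loss too: when a proportion f of cells carries a deletion, an allele unique to that copy has expected fraction (1−f)/(3−f), approximately so in RNA. Deletion in half the cells thus gives 0.20.

Next, sequence a couple of sites per region in DNA from dozens of plantlets and several organs, alongside Williams, and verify copy number by DNA depth. This survey establishes prevalence and chimerism. How often lines are mixed is poorly known, and the individual plots provide the first check. Unexpressed and homozygous regions remain invisible.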